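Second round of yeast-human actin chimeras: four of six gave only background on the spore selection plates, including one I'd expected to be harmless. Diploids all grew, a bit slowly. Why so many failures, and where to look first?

My best bet is that several chimeras support slow growth but fail the harder test of germinating and forming a colony on selection medium. Actin also tolerates little change: although yeast and human versions are nearly 90% identical, a small swap can disrupt a binding surface or separate residues that work together. The slow diploids don't establish toxicity, since losing one ACT1 copy itself impairs growth.

Look first at the controls. If yeast ACT1 in the identical vector rescues poorly, fix the assay or expression before blaming the swaps. If it works, that shows only that strong rescue is detectable, and I'd consider these in order:

- Weak rescue may be hidden among background colonies. Incubate for seven to ten days at 25 and 30 °C, and look for small colonies absent from the vector plates.
- The four diploids may sporulate poorly or lose the plasmid. Count asci and check marker retention, then repeat with fresh transformants kept under selection until sporulation.
- The constructs may be faulty or expressed at the wrong level. Sequence the whole plasmids, starting with the supposedly harmless one, and compare promoter, intron and junctions with round one. Use untagged actin on a CEN plasmid with the ACT1 promoter, because excess actin is toxic.
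- Some chimeras may be inactive or poison filaments. Diploids growing worse than the heterozygote with empty vector suggest toxicity. Map those swaps onto the filament structure and split them into smaller segments.

Plating can miss real rescue, though not in every setup, so check by dissecting all four, starting with the harmless chimera. Do about twenty tetrads each on YPD, with ACT1 and vector controls, and allow a week. Recurring plasmid-dependent spores carrying the deletion indicate rescue, even with only three survivors per tetrad, and partial rescue if smaller than with ACT1. Confirm by PCR for absence of native ACT1. Examine missing colonies under the microscope to distinguish ungerminated spores from arrested microcolonies.

If no null spores grow, shuffle the chimeras into a haploid act1 null covered by URA3 ACT1, using another plasmid marker and 5-FOA. This bypasses germination, so failure there too, with protein present, is good evidence of lost function.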